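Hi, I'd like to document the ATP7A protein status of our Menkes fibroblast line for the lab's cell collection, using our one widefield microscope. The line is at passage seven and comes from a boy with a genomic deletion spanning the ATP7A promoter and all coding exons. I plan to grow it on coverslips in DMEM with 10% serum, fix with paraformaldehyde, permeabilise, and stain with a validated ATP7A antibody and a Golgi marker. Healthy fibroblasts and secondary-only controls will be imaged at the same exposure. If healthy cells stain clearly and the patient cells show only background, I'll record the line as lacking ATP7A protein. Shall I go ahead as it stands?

Your result will be an absence of fluorescence above background, so what matters is whether cells that contain ATP7A could look just as dark.

A failed antibody, unsuitable fixation or too short an exposure would do that, but each would also darken the healthy fibroblasts, and you will only make the call if those stain clearly. Poor permeabilisation or focus on the patient coverslip alone would show up in the Golgi channel. ATP7A can also leave the trans-Golgi network when copper is raised, spreading into a faint signal that is easy to miss on a widefield microscope. However, DMEM with 10% serum is not a copper-loading condition, and dispersal requires there to be protein in the first place.

In many Menkes lines, the serious concern would be a truncated protein missing the epitope, or a small amount of normal protein from leaky splicing that falls below the detection limit. Either could look blank. Here the deletion removes the promoter and every coding exon, and a boy ordinarily has only one X chromosome, so there is no template for a fragment, a splice variant or a low level of full-length protein. Further passaging cannot restore the missing sequence. An antibody to a second epitope or a more sensitive assay would therefore have nothing more to find.

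Autofluorescence or nonspecific binding could add signal to the patient cells, and the secondary-only controls will reveal the part that is independent of the primary antibody. Any cross-reaction of the primary, or a mix-up with a healthy line, would tend to give unexpected staining, which would stop you recording a negative.

With the staining confirming what the genotype already predicts, the risk of wrongly labelling this line is negligible. Go ahead as it stands, and if you see the pattern you describe, record it as lacking ATP7A protein.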